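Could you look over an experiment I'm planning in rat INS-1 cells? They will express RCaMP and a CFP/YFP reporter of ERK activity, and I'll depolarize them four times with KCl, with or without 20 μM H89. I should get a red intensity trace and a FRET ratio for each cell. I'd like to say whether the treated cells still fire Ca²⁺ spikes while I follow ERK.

Ordinarily you would count RCaMP peaks and take a flat line as silence, but RCaMP can miss spikes under a drug. H89 makes it do so in KCl-pulsed MIN6 cells. For INS-1, begin with identical pulses in treated and vehicle dishes. If RCaMP catches every pulse under H89, you have your answer.

If H89 flattens the trace, co-express RCaMP with the high-affinity indicator YC-Nano50 in sister dishes. Leave out the ERK reporter, since YC-Nano50 needs the same CFP and YFP channels. Use your four-pulse schedule with and without H89, adding the drug beforehand and replacing it after each wash. Confirm that both indicators track the pulses in vehicle, and include buffer-only exchanges.

Score a spike wherever YC-Nano50 rises with a pulse, falls back, and exceeds the buffer response. If you find these under H89, report that spiking continues in the sister cells, with no claim about size. If both indicators stay flat, verify that YC-Nano50 is not saturated at rest, and then report no detectable spikes.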